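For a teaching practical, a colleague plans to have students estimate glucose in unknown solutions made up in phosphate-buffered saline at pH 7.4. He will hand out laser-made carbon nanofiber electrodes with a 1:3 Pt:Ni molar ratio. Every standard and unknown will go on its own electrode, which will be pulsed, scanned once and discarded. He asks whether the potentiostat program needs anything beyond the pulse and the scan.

The program is sufficient. The point to consider with these electrodes is what happens when one is used for several readings in neutral solution. Its glucose oxidation current drops as the scans accumulate, even with a negative pulse before each, and later samples can come out low. In that situation, the remedy is a 60 s hold at −0.2 V versus Ag/AgCl after each scan, followed by fresh solution.

Here each electrode goes in the bin after its only scan. There is no later reading for that scan to affect, so a cleaning hold would add a minute per sample and change none of the results.

The students should place a 40 µL drop, leave it unstirred, apply −0.9 V for 20 s, and immediately sweep from 0 to +0.8 V and back, with 50 mV/s as a starting rate. Fresh electrodes are sensitive to urate, ascorbate and added sodium chloride, so he should make standards and unknowns from the same buffer stock. He can run the practical as written, without a hold.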